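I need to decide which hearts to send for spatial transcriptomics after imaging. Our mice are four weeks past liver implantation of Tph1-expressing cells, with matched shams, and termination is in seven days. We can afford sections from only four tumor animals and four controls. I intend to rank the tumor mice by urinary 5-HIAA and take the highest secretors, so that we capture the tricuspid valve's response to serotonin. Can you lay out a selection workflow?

Base the ranking on urinary serotonin corrected for creatinine. In mice like yours, 5-HIAA may hardly move even when the valves are remodeling, so your top four could be chosen largely by noise. Serotonin itself can rise severalfold. Clearance through glucuronidation might explain the mismatch, but this is unconfirmed.

1. Book individual metabolic cages now. Collect from every mouse over the final 24 hours and freeze the urine promptly. Allow for losing roughly a third of the candidates to deaths, failed collections or poor images.
2. Leave the hearts unpunctured. Right ventricular sampling could damage your tissue, and peripheral blood may show no excess.
3. Thaw the urine, spin at 2,000 × g for ten minutes at 4°C, and acidify to pH 2–3.
4. Assay unconjugated serotonin by C18 HPLC with electrochemical detection, using 50–5,000 nM standards. LC-MS/MS with deuterated serotonin is a reasonable alternative. Concentrations will be low, so settle the dilution and quantification limit on sham urine this week.
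5. Measure creatinine in each sample and compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].
6. Check the marker before spending the sequencing budget, because its support comes from one model and other groups report mixed results. Tumor mice should separate from shams, higher values should accompany larger tricuspid and pulmonary valves, and the left valves should be spared. Keep 5-HIAA as a secondary comparison, and exclude no animal because it is flat.
7. If those checks hold, select the four highest tumor animals with usable hearts, and draw four shams at random. Any threshold you derive from these controls needs validation in another cohort.

Describe the expression results as a comparison of selected high secretors with shams. Attributing the changes specifically to serotonin would also require controls such as mice bearing unmodified tumors.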